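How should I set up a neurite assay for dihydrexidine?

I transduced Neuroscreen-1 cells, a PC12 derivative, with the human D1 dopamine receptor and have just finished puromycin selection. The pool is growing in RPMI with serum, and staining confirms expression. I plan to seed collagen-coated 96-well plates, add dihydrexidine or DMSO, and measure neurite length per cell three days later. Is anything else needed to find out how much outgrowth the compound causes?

Best answer: Yes. These cells release dopamine, which apparently activates their new receptor. Even after selection, your DMSO wells will probably sprout neurites, potentially hiding the compound's effect.

Passage and plate with 10 µM haloperidol to block D1. The next day, wash thoroughly, since leftover antagonist lowers apparent potency. Then keep 10 µM reserpine in every assay well to deplete dopamine, or spontaneous outgrowth will resume. Add dihydrexidine or DMSO, measure at 48–72 hours, and subtract the reserpine-plus-DMSO value. These doses come from one line, so pilot them for cell health and a low baseline.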